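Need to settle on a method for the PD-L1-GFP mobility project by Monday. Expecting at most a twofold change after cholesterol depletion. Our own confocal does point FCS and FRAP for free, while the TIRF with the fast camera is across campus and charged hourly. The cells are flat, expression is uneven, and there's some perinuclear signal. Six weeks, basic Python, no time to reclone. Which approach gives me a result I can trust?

Go with FRAP on your own confocal. It tolerates uneven expression, can readily resolve a twofold change, and gives a mobile fraction with simple analysis. Point FCS would restrict you to dim cells and is more easily upset by vesicles.

- Bleach a spot 2 to 3 µm across in the flat periphery, away from the perinuclear signal. Keep its size and the temperature constant.
- Record 10 prebleach frames, bleach as briefly as possible, then image at 2 to 5 frames per second for about two minutes, or until recovery plateaus.
- Subtract background, normalize to an unbleached reference, and fit half-time and mobile fraction with SciPy. Check that neither tracks expression.
- Aim for 15 to 20 cells per condition on each of at least three days, treating days as your replicates.
- If using methyl-β-cyclodextrin, start at 5 mM for 30 minutes without serum. Include a matched vehicle and cholesterol add-back, and confirm depletion with filipin. Image without serum too, since it resupplies cholesterol, and skip retracting cells.

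Allow one week for a pilot, three for data and two for analysis and repeats. I'd pay for TIRF only if the pilot shows that intracellular signal contaminates even the periphery.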